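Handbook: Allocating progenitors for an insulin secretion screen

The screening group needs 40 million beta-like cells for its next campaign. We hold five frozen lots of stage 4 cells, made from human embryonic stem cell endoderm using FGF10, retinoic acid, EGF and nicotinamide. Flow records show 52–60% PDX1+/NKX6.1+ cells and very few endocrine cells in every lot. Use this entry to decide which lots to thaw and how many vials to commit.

1. Co-stain each lot for PDX1, NKX6.1 and CDX2. Without BMP inhibition, apparent progenitors can express intestinal genes and yield almost nothing, despite records like these.
2. Divide triple-positive cells by all PDX1+/NKX6.1+ cells, and shortlist lots with low ratios. CDX2 elsewhere is less informative.
3. Induce a pilot vial, because low CDX2 guarantees nothing. Sustained Noggin and brief early LDN193189 can both lower it, but expect better yield only from Noggin. Evidence remains limited.
4. Divide 40 million by the pilot's C-peptide+/NKX6.1+ cell count, so that vial numbers reflect actual output.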